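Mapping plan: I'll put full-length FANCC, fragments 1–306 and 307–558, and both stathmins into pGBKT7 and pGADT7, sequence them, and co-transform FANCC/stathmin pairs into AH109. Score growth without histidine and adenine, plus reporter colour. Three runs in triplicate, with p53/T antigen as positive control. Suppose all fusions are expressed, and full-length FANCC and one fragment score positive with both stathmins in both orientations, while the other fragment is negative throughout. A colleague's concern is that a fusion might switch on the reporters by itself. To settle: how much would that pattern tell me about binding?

If I imagine this ending in a false claim of binding, self-activation is the first place I look. The p53/T antigen pair only shows that the system works, sequencing and expression only show that the fusions are present, and no empty-vector pairings are listed. All the reporters depend on Gal4, so one self-activating bait could turn them on together.

But could that produce this pattern? If either stathmin fusion activated the reporters alone, it would also score positive with the negative FANCC fragment. That fragment is expressed and stays negative in both orientations, so it serves as a control for every stathmin construct. Full-length FANCC and the positive fragment could still self-activate as baits. However, they also score as activation-domain fusions against stathmin baits that are demonstrably quiet. To do that alone, they would need to reach the different reporter promoters without a Gal4 DNA-binding domain. I would need two separate artefacts, one of them rare, so I find that explanation unlikely. Empty-vector pairings would document the point cheaply, but I wouldn't expect them to change it.

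Working backwards again, the step these controls cannot see is whether the proteins behave in yeast as they do in human cells. A conserved yeast protein could bridge them, although nothing here favours that over contact between the partners. Likewise, an expressed fragment could misfold or lose a site spanning the cut at residues 306 and 307. That limits what I can say about the negative half, but doesn't undermine the positive one.

I would take the pattern as good two-hybrid evidence that FANCC interacts with both stathmins and that the positive fragment is sufficient for the interaction. Self-activation does not plausibly account for it. Claims about affinity, direct contact or association in human cells would need purified proteins or co-immunoprecipitation, as appropriate, but the mapping stands as planned.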